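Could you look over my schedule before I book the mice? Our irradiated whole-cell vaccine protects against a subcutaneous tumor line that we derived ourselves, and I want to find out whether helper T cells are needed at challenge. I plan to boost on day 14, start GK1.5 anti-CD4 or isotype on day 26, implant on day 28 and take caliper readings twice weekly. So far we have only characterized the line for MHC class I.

Hold the booking until you know whether GK1.5 binds your line. Tissue of origin is no guarantee, and if the antibody restrains the tumor while removing helpers, essential cells could appear useless.

Stain both the stock you will implant and a dissociated tumor from an untreated mouse. Block Fc receptors, exclude dead cells and host lymphocytes, and run an isotype and splenocytes alongside.

If both are negative, keep your schedule and add unvaccinated groups receiving each antibody. You can then compare the vaccine's benefit with and without depletion. Slower growth with GK1.5 alone could reflect regulatory T cell removal, although slowing that persists in hosts lacking T cells would favor direct action.

If either is positive, moving the injections earlier is unreliable because antibody lingers. Instead, isolate T cells by negative selection from vaccinated and control donors, transfer them with or without the CD4 fraction into naive mice, and then implant. Establish that the complete immune transfer protects in your model. Losing that protection when CD4 cells are omitted would show that they are needed.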